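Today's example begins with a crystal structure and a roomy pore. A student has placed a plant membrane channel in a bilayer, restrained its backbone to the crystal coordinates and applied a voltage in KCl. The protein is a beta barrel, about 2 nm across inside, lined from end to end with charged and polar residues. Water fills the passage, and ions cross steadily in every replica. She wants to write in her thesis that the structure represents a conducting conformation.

Most of you would count the crossings, convert them to a current and call the pore conducting. Here you would be right.

When would those restraints worry us? Think of a wide, hydrophobic cavity surrounded by helices. It may close when the helices edge inward, present more oily surface and drive water out. Pin that backbone and you can keep a closed channel wet and conducting. For such a protein, you must release the restraints, let it settle and compare it with an open structure handled the same way.

Now look at her lining. It is charged and polar all the way through a broad barrel. Water is strongly favored there, and a slight backbone adjustment will not dry it. The restraints have no drying transition to suppress.

So she keeps her runs. For each ion species, she counts net crossings N in time t and calculates I = Ne/t, where e is the elementary charge. Potassium and chloride moving in opposite directions add to the total. She reports the mean, the spread among replicas and the restraints used, and writes that the conformation conducts.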